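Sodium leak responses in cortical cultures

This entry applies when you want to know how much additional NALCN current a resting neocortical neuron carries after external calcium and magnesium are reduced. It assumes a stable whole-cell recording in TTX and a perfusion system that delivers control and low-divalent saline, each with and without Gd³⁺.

Gd³⁺ subtraction at rest is customary, but it can include an opposing, voltage-dependent outward current that hides NALCN.

1. Record steps spanning −100 to −50 mV in each saline, because one voltage cannot reveal contamination.
2. Subtract the low-divalent change in Gd³⁺ from the unblocked change to isolate the blocker-sensitive gain, D(V).
3. Confirm that D(V)/V steadies near −100 mV, where interference seems smallest.
4. Multiply D(−100) by V(rest)/(−100) to adjust for driving force.
5. Label the result approximate, never a maximum. Scaling assumes ohmic NALCN and falls short if hyperpolarization lowers conductance, as it can in cell lines.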